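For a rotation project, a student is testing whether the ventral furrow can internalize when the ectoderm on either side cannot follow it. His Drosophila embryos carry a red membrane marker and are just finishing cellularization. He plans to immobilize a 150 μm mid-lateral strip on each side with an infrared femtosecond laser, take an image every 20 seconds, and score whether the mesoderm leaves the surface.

1. Where should he focus? He should target the interface between epithelium and vitelline membrane, because attachment there endures throughout invagination.

2. Why not aim into the apical cytoplasm? Just 2–5 μm below the surface, the bond resists initially but then gives way. Movement resumes, so internalization could falsely appear independent of the ectoderm.

3. How can he tell which bond he made? Both look still early on, and the rule rests only on experience. He must track both strips throughout every movie, reading renewed ventral movement as detachment.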